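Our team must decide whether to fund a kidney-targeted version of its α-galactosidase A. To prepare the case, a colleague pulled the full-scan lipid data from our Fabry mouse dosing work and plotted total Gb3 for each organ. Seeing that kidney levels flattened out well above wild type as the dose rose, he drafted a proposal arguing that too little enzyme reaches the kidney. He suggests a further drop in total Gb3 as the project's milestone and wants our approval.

Hold the approval until the leftover Gb3 has been identified. In Fabry mouse kidney, forms bearing one or two additional ceramide hydroxyls scarcely respond to infused enzyme. Expect something like half the total to remain even when the responsive forms are largely gone. A plateau therefore cannot establish poor delivery, and his milestone could conceal a real improvement.

Ask him to re-extract the scans, classify species by zero, one or two extra hydroxyls, and calculate class sums per mouse, corrected for internal standard and protein. He should show each class and the total as a percentage of saline, with wild type beside them.

If non-hydroxylated Gb3 remains elevated, there is room to improve. Base the milestone on that class, using the geometric mean ratio of new to current enzyme and its confidence interval. If it is already at baseline, candidates must be compared at a lower dose.

Hydroxylated Gb3 is still storage, and lowering it deserves a separate goal. Whether it persists through slow hydrolysis or in inaccessible cells is unsettled, so the proposal cannot promise that targeting will remove it.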